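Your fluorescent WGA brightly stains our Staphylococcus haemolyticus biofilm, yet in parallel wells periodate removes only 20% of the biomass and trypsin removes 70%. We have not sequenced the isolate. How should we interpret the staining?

Read the staining as evidence of accessible N-acetylglucosamine, which doesn't necessarily mean a polysaccharide matrix. WGA binds the biofilm polysaccharide PIA/PNAG, but also peptidoglycan and some teichoic acids, so staphylococci can stain brightly without any PNAG. Your trypsin result suggests a biofilm that depends on protein, which is common in S. haemolyticus.

Cell wall binding is the likeliest explanation, although polysaccharide could be present, with or without a structural role. In S. epidermidis, biofilms that need both PNAG and protein can resist periodate. That varies between labs and may not apply to your species, so excluding PNAG takes a direct test.

For a quick check on the staining, stain washed planktonic cells alongside the biofilm at identical settings, with a DNA counterstain. Similar outlines around cells in both favour wall binding, whereas strands or clouds between cells suggest matrix.

If you need to settle it, treat unfixed biofilm with dispersin B, which cleaves PNAG, at about 40 µg/ml for one to two hours at 37°C. Include buffer alone and S. epidermidis RP62A as a positive control. Substantial detachment would mean a mixed PNAG and protein matrix. Little detachment would mean PNAG isn't essential for cohesion, while an anti-PNAG antibody would show whether it is there at all. Neither requires sequencing.

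For now, you can report a protein-dependent biofilm that binds WGA, with PNAG's contribution undetermined.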